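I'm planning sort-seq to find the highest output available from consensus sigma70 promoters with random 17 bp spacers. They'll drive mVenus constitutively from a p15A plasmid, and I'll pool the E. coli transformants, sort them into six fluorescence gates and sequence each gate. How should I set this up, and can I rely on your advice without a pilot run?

You can expect skewed clones in bright and dim gates alike, so comparing gates misses the bias. Don't rely on weaker translation to prevent it.

The check needs no pilot. Clone promoterless and 15 bp spacer controls alongside, matching DNA and competent cells. Before sorting, compare colony yields, and compare positional motif frequencies with the controls and chance.

Repressing transcription until measurement is unproven and does need testing: accept it only if yield and composition approach the controls. If your library alone remains skewed, call it selected and report its maximum as a lower bound.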